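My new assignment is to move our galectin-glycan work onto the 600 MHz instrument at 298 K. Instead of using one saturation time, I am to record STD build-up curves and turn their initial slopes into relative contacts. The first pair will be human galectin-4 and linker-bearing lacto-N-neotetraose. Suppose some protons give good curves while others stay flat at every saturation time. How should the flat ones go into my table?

Each point on a build-up curve comes from subtracting two spectra. If a resonance is buried in noise in both, I get a flat trace whatever its contact with the protein, and fitting a slope recovers nothing. At 800 MHz and 308 K, galectin-4 broadens this ligand's internal galactose enough to leave no STD at 50-fold excess. I can't assume either the same outcome or an escape from it on our instrument.

So the time series comes second. First I want plain 1D spectra at 600 MHz and 298 K, in one buffer, of the ligand by itself and at my working protein ratio. The relaxation filter stays off so that broad peaks can show in the overlay.

If galectin-4 markedly widens or erases selected peaks, the whole set of normalized slopes is suspect. A serviceable fallback is two unranked lists, one of broadened protons that probably take part and one of clear STD responses. Lines broad from the outset remain undetermined. Every flat curve goes into my table as unresolved until I have seen its peak stay sharp.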